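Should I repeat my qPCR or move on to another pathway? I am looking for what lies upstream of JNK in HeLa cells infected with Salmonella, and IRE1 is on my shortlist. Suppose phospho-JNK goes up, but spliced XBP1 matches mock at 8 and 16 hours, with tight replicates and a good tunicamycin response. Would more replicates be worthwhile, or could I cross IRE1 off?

The output you care about is JNK, yet you are judging IRE1 by XBP1. IRE1 does not need splicing to signal to JNK, and in Salmonella-infected HeLa cells it can be phosphorylated and do so while splicing sits at baseline. Extra qPCR replicates would not reveal that. Labs have had mixed results here, so find out what your cells do.

Run phospho-IRE1 and total IRE1 westerns on infected and mock lysates at about 1, 4, 8 and 20 hours, with splicing alongside, in three independent infections. Don't skip the first harvest, as the signal can already be fading by your current time points. Keep the tunicamycin control.

If the phospho/total ratio goes up, transfect IRE1 siRNA (5 nM for a pool, or 50 nM for individual siRNAs) 48 hours before infecting. Check that the band weakens and whether the JNK response shrinks relative to control siRNA. JNK has other activators, so you need that test to connect the two.

Keep IRE1 on your shortlist and put the effort into the westerns.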